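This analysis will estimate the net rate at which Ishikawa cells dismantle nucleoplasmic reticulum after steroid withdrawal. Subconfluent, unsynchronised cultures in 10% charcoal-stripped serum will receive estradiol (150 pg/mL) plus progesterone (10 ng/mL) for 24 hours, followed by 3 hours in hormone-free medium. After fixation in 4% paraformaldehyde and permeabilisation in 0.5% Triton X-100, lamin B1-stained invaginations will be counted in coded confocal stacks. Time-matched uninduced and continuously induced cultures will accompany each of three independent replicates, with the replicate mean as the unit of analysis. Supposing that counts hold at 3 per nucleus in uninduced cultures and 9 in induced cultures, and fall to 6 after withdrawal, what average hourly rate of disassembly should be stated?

The continuously induced cultures hold at 9 invaginations per nucleus, so withdrawal removes 3 in 3 hours. Subtracting the stable baseline gives the same change, from an excess of 6 to an excess of 3.

Cell division is one effect that need not cancel. Mitosis dismantles the lamina in every arm, but daughters might rebuild the induced number only when hormone is present. With a doubling time of roughly 24 to 36 hours, about 11 to 17% of the nuclei scored will have formed during withdrawal. If all of them returned to 3, division alone would lower the mean only to about 8.0 to 8.3. Reaching 6 would still require undivided cells to lose roughly 0.8 to 0.9 per hour. Explaining the whole fall would require half the nuclei to be newly formed, which is implausible in an unsynchronised culture over 3 hours.

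Residual intracellular steroid could also delay the response after the medium change. That would make the peak rate higher than the average, but any such lag properly belongs in an average timed from withdrawal.

The figure to state is therefore (9 − 6)/3, an average net loss of about 1 invagination per nucleus per hour over the first 3 hours, which removes half the induced excess. It includes a possible minor contribution from division and does not imply a constant rate within or beyond that interval.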